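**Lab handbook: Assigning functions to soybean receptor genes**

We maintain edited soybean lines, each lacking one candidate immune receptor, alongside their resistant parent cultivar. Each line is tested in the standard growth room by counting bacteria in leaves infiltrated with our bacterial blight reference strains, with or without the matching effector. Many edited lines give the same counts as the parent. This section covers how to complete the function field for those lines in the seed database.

1. Enter "not detectably required," with the cultivar and temperature. Writing "redundant" would overstate one assay. In Arabidopsis Col-0, losing RPS4 can go unnoticed at 22°C but abolish AvrRps4-triggered resistance at 24°C, partly because that accession's SNC1 compensates only when cooler.

2. Above all, grow and inoculate the line and its parent again at the standard setting and 2°C higher. Small increments matter because a large jump can disable both the backup and the receptor.

3. Record leaf-level temperature and match light and humidity, since any of them may alter resistance.

4. Score each line as mean log10 count without the effector minus mean log10 count with it, to separate effector-triggered protection from basal defense. The parent's score minus the edited line's score gives the gene's unique contribution.

5. Step up again if both scores stay high, and stop when the parent loses resistance, because the comparison then becomes uninformative.

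6. Reproduce any difference before updating the record. Arabidopsis results are inconsistent between groups, soybean needs its own check, and some backups survive warming.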